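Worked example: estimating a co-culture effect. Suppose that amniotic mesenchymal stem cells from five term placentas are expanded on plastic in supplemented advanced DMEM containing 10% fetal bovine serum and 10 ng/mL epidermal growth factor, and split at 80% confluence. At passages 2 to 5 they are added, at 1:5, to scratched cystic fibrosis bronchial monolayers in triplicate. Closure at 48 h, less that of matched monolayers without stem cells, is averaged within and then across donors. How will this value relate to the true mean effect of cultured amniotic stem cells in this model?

Expansion on plastic selects adherent, proliferating stromal cells, and most carried-over amniotic epithelial and blood cells are lost in the first passages. Splitting at 80% confluence keeps the cultures growing without prolonged crowding. Could subculture make passage 5 cells a different population from passage 2 cells? That would require substantial senescence or loss of mesenchymal character within three splits, whereas such changes generally become important with longer expansion. Passages 2 to 5 are a normal early working range, and modest differences in potency within it are part of the variation among the cultured cells we want to describe.

Subtracting closure in matched monolayers removes the repair the epithelium achieves alone. Averaging triplicates reduces scratch-to-scratch noise, and averaging across donors gives each placenta equal weight.

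The value is therefore a fair estimate of the true mean effect in this model, with no reason to expect it to run appreciably high or low. It will differ through sampling error, which we express as a confidence interval based on the five donor means.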